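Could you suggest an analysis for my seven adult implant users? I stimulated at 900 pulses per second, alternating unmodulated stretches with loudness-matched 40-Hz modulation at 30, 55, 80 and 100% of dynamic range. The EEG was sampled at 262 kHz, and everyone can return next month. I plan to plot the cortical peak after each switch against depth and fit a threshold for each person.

Expect that peak to disappear in most people below full depth, even where encoding persists, leaving your fitted thresholds inflated or indeterminate. Test the 40-Hz steady-state response in your existing modulated stretches instead.

Take the mastoid opposite the implant against Cz, and interpolate over every pulse before filtering. Residual artifact can still reach significance, so next month record full-depth modulation at 34, 37, 40 and 43 Hz. Divide the slope of unwrapped phase lag, in degrees per hertz, by 360. Accept delays of 30–50 ms, and call near-zero cases unmeasurable. Finally, run Hotelling's T² on each depth's 40-Hz Fourier coefficients, reporting the shallowest significant depth as an upper bound.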